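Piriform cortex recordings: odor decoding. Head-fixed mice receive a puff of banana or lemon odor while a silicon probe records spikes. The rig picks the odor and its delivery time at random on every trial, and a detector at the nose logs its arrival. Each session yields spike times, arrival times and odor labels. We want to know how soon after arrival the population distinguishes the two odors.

1. Check what sets time zero. Looking backward from a self-timed action selects the states that led to it, so slow activity can mimic prediction. Here the rig sets the time and odor, and we analyze what follows, so that selection is absent.
2. Align trials to odor arrival as usual, because latency is measured from there.
3. Decode held-out trials using past-only bins, so that later spikes cannot leak backward.
4. Report when accuracy first exceeds a label-permutation threshold, corrected across bins because you are testing many times.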